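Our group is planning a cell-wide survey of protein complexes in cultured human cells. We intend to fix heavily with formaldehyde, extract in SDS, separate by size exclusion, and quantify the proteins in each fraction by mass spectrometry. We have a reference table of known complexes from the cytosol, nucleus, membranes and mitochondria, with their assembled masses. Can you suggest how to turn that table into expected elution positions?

Add a column for location, distinguishing the mitochondrial matrix from the rest of the organelle. Assembled mass is a guide only where crosslinks hold a complex together in SDS, and you must establish that for each compartment.

Many cytosolic and membrane complexes will hold. For the 28S mitoribosomal subunit and most of Complex I, enter monomer positions, even with 6% formaldehyde for 30 minutes. Flag other matrix complexes as uncertain, since the pattern is only thinly documented.

1. Titrate fixation by immunoblot until tubulin mostly exceeds dimers while GAPDH mostly stays at or below tetramers. Both are cytosolic, so also blot a known complex from every other compartment.
2. Extract in 4% SDS without exceeding 37 °C, then calibrate and separate in 0.2% SDS. Save the 95 °C reversal until after fractionation.
3. Calculate apparent mass over monomer mass. Values around one throughout a complex point to dissociation, however well its profiles correlate.
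4. Run a native extract alongside. Where a complex survives only there, suspect inadequate crosslinking and rely on the native profile.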